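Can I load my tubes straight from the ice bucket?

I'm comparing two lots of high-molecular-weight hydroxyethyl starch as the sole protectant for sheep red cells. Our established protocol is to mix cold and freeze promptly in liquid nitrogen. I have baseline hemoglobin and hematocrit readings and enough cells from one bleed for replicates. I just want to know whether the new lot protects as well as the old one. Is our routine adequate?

Mixing cold and freezing promptly is standard, though it can backfire with certain small-molecule ice recrystallization inhibitors. For red cells frozen slowly in reduced glycerol, 110 mM β-PMP-Glc needs about 5–10 minutes at room temperature. Without that, recovery can end up 10–20 percentage points worse than with glycerol only, possibly because uptake or membrane interaction requires warmth.

Your additive, however, is a large polymer that does its work outside the cells. There is no uptake to wait for, and your protocol is already established for this material, so go ahead with your routine.

Divide the bleed between the two lots, matching starch concentration, hematocrit, volume and handling time. Mix thoroughly, freeze the replicates in alternating order, and thaw them all by your normal procedure. For each thawed tube, work out:

Percent intact = 100 × [1 − (1 − Hct) × supernatant Hb / total Hb]

Here Hct is hematocrit as a fraction and Hb is hemoglobin concentration. Compare the difference between lots, allowing for replicate scatter, with your usual acceptance limit.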